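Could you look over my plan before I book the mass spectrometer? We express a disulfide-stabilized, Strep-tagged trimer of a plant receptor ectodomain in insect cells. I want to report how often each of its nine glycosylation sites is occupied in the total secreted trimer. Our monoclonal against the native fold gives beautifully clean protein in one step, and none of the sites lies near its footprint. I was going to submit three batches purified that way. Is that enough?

Change the purification first. Your monoclonal selects by fold, which can exaggerate occupancy by some 20 percentage points or more, well outside its footprint. Neither stabilization nor replication rules that out.

Divide each batch. Put half over the monoclonal and half over Strep-Tactin followed by size exclusion, keeping the trimer peak. Process both identically, and divide each site's glycosylated signal by its glycosylated plus unglycosylated signal. Report the tag route for total secreted trimer. We know little about how widely this bias occurs, so check each site's route difference against your batch scatter.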